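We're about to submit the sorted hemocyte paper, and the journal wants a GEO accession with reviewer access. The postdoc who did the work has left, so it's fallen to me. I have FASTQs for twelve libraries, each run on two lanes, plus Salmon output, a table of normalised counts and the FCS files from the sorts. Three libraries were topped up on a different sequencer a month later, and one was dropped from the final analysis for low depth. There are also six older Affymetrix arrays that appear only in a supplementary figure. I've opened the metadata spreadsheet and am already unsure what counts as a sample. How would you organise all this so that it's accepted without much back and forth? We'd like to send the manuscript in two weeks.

Count each library as one sample, however many times it was sequenced. I'd submit the eleven analysed libraries as one series and the arrays as another. Upload in the next few days, as curation can take a week or more.

1. Give each library one row listing all its FASTQs, unmerged, and match up any paired files in the paired-end section.
2. Keep top-ups with their original samples, noting the second instrument and its files in the description.
3. Omit the dropped library and mention it in the methods. If it contributed to any figure or the normalisation, include it with a note.
4. Supply the Salmon quant.sf files, uniquely renamed, and the normalised table, with columns matching your sample names exactly. State the Salmon version, reference release and normalisation method.
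5. Use the Affymetrix template for the arrays, with CEL files and normalised values. If they're already deposited, just cite that accession. Otherwise, ask for a SuperSeries linking both sets.
6. Put the FCS files on Zenodo, as they don't belong in GEO.
7. Transfer the data by FTP, then submit the spreadsheet with a release date a year or so ahead. Once it's approved, generate the reviewer token from the record's page.

Send the postdoc your file-to-sample list today, because curators can't catch swapped labels.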